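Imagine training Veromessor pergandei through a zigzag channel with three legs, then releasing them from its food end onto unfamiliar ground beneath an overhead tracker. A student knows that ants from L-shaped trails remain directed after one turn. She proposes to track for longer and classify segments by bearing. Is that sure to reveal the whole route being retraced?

**1. Does success with an L guarantee success here?**

No. Turning roughly onto the next leg, then scattering after a second turn, is known for one right-angle bend and 2–3 m legs. With three legs, expect ants to aim at the bend nearest the nest and fail to follow the last leg. Lengths and bend geometry could matter as much as leg number.

**2. Why track for longer anyway, and how is the record analysed?**

Stopping at the first turn could lose directed movement. She should continue beyond the second, separating segments at turns over 60° lasting at least 20 cm. Each gets a Rayleigh test, Z = nr², for n ants and mean resultant length r. She then compares directed segments' 95% confidence intervals with the bearings of every leg, both bends and the release point.

**3. What would justify claiming retracing?**

She needs about 15 nestmates each from a straight route and two with clearly different bends, released at one site. Headings must track the inner leg, since a constant turn angle gives no support. She should run those controls and meanwhile report only which bearings match.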